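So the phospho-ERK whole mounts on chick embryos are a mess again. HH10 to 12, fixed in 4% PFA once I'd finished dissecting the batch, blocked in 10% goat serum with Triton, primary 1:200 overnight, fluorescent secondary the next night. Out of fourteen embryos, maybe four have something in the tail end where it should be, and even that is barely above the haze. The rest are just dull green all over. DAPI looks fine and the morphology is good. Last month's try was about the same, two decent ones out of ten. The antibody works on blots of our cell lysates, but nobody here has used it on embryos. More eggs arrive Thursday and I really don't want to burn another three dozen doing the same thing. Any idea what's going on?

My best bet is that you're losing the phosphate while the embryos wait for fixative. Phospho-ERK can fade within minutes of dissection, and your few positives may have been the last ones out.

On Thursday, open one egg at a time and get each embryo into fresh, ice-cold 4% PFA within a minute or so, trimming afterwards. Fix for two hours to overnight at 4°C. Dehydrate into methanol, leave overnight at minus 20°C, then rehydrate and block. This also helps with the next likeliest problem, poor antibody access.

The haze is probably autofluorescence showing through a weak signal, so switch to a far-red secondary and wash five times for an hour after each antibody.

Test just a dozen first. Fix six immediately, leave three in saline for 30 minutes before fixing, and fix three immediately for a no-primary control. Image them identically, looking for signal in the tail end and posterior presomitic mesoderm. If only the promptly fixed ones light up, it was the delay. Haze without primary points to autofluorescence or the secondary, while haze only with primary calls for diluting it further.

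If the pattern is right but faint, use an HRP secondary with tyramide, quenching with peroxide first. If it's still absent, try an antibody with published chick whole-mount images.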